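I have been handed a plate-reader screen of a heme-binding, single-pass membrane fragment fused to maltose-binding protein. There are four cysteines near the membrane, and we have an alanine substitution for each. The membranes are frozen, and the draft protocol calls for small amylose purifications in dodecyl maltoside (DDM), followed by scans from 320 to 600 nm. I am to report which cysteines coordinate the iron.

Each well reports the ligands that survive purification. Detergent can displace one cysteine while heme stays bound, making wild type resemble its mutants. Before screening, I will split wild-type membranes between fresh Triton X-100 (1% to solubilize, 0.1% thereafter) and DDM (2%, then 0.2%), using matched blanks. Bands near 370 and 450 nm suggest two thiolates, whereas one near 385 nm suggests one thiolate or free hemin. I will screen in whichever preserves the pair and report both. Evidence favoring Triton is thin, so my comparison decides.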